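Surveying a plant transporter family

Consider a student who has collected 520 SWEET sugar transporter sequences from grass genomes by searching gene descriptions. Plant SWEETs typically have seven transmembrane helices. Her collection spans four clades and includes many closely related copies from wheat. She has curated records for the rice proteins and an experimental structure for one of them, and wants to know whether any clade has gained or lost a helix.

The many closely related copies are the critical feature of this collection. A program that overlooks a helix in one will probably overlook it in the others, imitating an evolutionary loss. Published accuracies come from nonredundant benchmarks and can overstate performance within a family by tens of percentage points, even for profile-based tools and familiar folds.

The student should first use curated annotations to estimate the share of entries expected to have seven helices, since description searches also retrieve nonmembers. She then removes any transit or signal peptides, constraining the N-terminus left by signal peptide removal to be non-cytosolic.

The decisive step is local testing. She runs several algorithmically different predictors and measures how often each gets a whole protein right among the best-characterized members of every clade.

Next she transfers experimental topology wherever a homolog exceeds 40% identity and 80% of the query's length, with all helices inside the alignment. She combines the sources at each residue:

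support for a label = weight of sources giving that label / total weight

Each predictor's weight is its per-protein accuracy, between 0 and 1, whereas experimental evidence receives about 20. The supports constrain a topology hidden Markov model, whose best path gives the count. The mean posterior probability of the labels on that path is its reliability. About 0.85 is a starting threshold, to be recalibrated on known SWEETs.

Finally, she inspects every count other than seven, every split vote and every unreliable call before proposing a gain or loss. For a purely descriptive chart, curated counts would suffice where available, although many are predicted.

This guidance rests on GPCR counts from older programs, without blind validation of the consensus. Findings differ between laboratories, sometimes reversing the order of tools, so readers should measure performance afresh on their own family and pipeline.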